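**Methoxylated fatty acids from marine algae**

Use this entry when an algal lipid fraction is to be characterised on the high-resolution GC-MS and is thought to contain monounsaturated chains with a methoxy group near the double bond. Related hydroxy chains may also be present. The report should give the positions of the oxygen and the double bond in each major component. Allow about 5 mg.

Divide the fraction, and locate the oxygen in a hydrogenated portion before interpreting any dimethyl disulfide (DMDS) products. Some trans monounsaturated allylic acetates give principally two isomeric mono(methylthio) thioethers in place of the expected bis adduct. Whether allylic methyl ethers follow suit has to be tested on your material.

1. Set aside 3.0 mg for hydrogenation and 1.4 mg for DMDS. Thioether formation removes the allylic oxygen, so its position needs separate evidence.
2. Hydrogenate the larger portion over Adams' catalyst in ethanol for 10 hours at room temperature. Expect some deoxygenated chains, which cannot place the oxygen.
3. Leave the smaller portion overnight in 0.2 mL each of pyridine and acetic anhydride, then dry it. This acetylates alcohols and turns hydroperoxides into enones.
4. Reduce those enones for 5 minutes with 5 mg NaBH4 and 18.6 mg CeCl3·7H2O in 0.125 mL methanol and two drops of chloroform. Quench with aqueous ammonium chloride, dry, and extract with chloroform.
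5. Add 0.1 mL DMDS and 0.025 mL ethereal iodine (60 mg/mL) to the dried extract. Wait four days at room temperature, because allylic acetates can be slow. Treat methyl 8-acetoxy elaidate alongside to check the conditions.
6. Quench with 5% sodium thiosulfate, extract with hexane and inject an aliquot now, since acid can destroy an allylic alcohol's bis adduct. For the control, mass 448 indicates the bis adduct, 342 the thioethers and 436 the tris products.
7. Release the chains from both portions with acetonitrile/HCl. For the hydrogenated one, use 0.45 mL acetonitrile and 0.05 mL 5 N HCl at 75 °C for 4 hours. Acetylate, methylate and run GC-MS.
8. Place the oxygen from cleavage beside the methoxy, acetoxy or keto group in the saturated chains.
9. Read dominant bis adducts directly. Where thioethers dominate, that reading could misplace the bond or double the component count. Assign them only a three-carbon unit, and report the double bond between the two carbons that did not carry oxygen.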